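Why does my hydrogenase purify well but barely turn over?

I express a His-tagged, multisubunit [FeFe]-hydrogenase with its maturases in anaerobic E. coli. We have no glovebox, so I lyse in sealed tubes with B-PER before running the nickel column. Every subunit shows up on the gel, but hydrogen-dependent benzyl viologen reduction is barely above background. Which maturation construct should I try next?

A gel shows that the subunits were recovered, but a complex can purify normally after detergent lysis and be nearly inactive. The loss can be tens of fold, so try sonication before recloning.

Resuspend in nitrogen-saturated 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole and 1 mM DTT, with lysozyme, DNase I and, for a flavin-containing complex, 2 mM FMN. Flush the pellet, suspension and extract with argon. These precautions can suffice without a glovebox.

Sonicate under argon below 10 °C at about 20% amplitude, 5 seconds on and 5 seconds off, allowing 20 minutes of pulses for 50 mL. Clarify cold in sealed tubes and load promptly. Measure activity per milligram in both extract and eluate.

This advice rests on one enzyme, and detergent, oxidation or cofactor loss could each be responsible, so adopt the buffer too. You can check by splitting a pellet between both methods with matched additives. Some hydrogenases reportedly decay faster without fresh dithionite, so compare buffers with and without it if your resin tolerates it.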